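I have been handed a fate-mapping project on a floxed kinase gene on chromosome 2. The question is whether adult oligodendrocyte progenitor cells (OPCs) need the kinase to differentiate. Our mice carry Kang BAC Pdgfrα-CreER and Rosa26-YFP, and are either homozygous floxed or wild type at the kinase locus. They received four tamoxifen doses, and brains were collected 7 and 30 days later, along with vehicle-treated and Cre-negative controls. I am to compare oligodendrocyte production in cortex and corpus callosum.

Most people would stain for the reporter and ask what share of labeled cells have become oligodendrocytes. That works provided the label picks out OPCs and their descendants, which depends on the driver and reporter together.

The combination that would worry me is Kang with Tau-mGFP. On limited evidence, it can spread GFP across the CNS until individual cells are unidentifiable, and lowering the number of doses is unlikely to rescue it. That would send me to the weaker Rivers Pdgfrα-CreERT2 line for tracing. My animals carry Rosa26-YFP, however, and with that reporter Kang is specific and reaches about nine in ten OPCs. I can use these brains as planned.

First, I will code the slides and choose matched levels of cortex and corpus callosum. I will stain for YFP, PDGFRα and CC1, and look at the vehicle and Cre-negative sections for uninduced recombination and staining background, as in any inducible experiment.

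Second, I will use the day 7 tissue to divide the number of YFP-positive, PDGFRα-positive cells by the total number of PDGFRα-positive cells. I want similar starting fractions in the two genotypes.

Third, I will check loss of the kinase in OPCs directly, since recombination at Rosa26 does not prove that both copies of my gene are gone.

Fourth, at each time point I will calculate the proportion of YFP-positive cells that are CC1-positive and PDGFRα-negative. I will also record densities of these cells and of OPCs, so that a loss of progenitors does not masquerade as increased differentiation.

Finally, I will compare genotypes within each region, treating each mouse as one replicate. Keeping the regions separate matters because callosal OPCs normally differentiate faster than cortical ones.

No new cross is needed, and a weaker driver would only dilute any effect. I can start sectioning.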